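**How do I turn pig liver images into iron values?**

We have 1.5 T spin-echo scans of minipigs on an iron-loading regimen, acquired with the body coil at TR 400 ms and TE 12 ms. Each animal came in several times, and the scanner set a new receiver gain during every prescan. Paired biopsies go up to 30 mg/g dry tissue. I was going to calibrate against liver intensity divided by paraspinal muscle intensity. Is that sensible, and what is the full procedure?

**Best answer**

Yes, use the ratio. The time to question it is when scanner, coil, gain and scaling all stay constant, particularly with short TR and iron under roughly 34 mg/g. Muscle can then bring in more variability than it cancels, and liver intensity alone may be more precise.

Your gain, however, was reset for every examination. The same liver could give quite different raw numbers on two visits. Gain multiplies liver and muscle equally, so dividing removes a real source of error.

1. Pick a central slice and draw a region of about 10 × 10 mm in uniform liver, clear of vessels and artifacts. Note its mean.

2. Draw an equal region in paraspinal muscle on that very image, so that both share the same gain. Calculate R = liver mean / muscle mean.

3. Fit ln(iron) = a + b × R, with iron in mg/g dry tissue and R left unlogged. Passing–Bablok regression is one option for an initial line. Expect b to be negative, because iron darkens the liver.

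4. Since your pigs returned several times, use a mixed model for the final fit. Give it a random effect for animal and let residual variance change with R.

5. Convert new readings with iron = exp(a + b × R), staying within the range your biopsies cover.

6. Remove all visits of one pig, refit, and predict those visits. Repeat for every pig, then plot the percentage differences from biopsy to see whether the precision meets your needs.

7. Scan a phantom regularly at a set gain to watch for hardware drift.

Support for this kind of calibration comes from limited minipig work, so rely on step 6 for your error estimate. Ratios can also differ between scanners, and you would need fresh validation for another machine, a surface coil, fibrotic livers or patients.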